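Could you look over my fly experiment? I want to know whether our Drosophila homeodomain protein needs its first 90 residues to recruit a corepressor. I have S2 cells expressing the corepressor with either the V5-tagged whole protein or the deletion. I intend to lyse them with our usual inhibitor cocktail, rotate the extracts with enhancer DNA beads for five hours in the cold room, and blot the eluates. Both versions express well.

Good expression does not guarantee five hours of survival. A deletion can expose a protein to the proteasome, which your cocktail barely inhibits, and the loss would mimic failed recruitment. Keep the cocktail and add 20 µg/mL fresh MG-132 to every extract throughout binding. That dose is borrowed from a single mammalian example, so test it against DMSO, blotting unwashed reactions at zero and five hours. Both baits and the corepressor should hold steady. Then confirm that your enhancer's site arrangement permits recruitment, and express bound corepressor relative to its own input, which each construct may change.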